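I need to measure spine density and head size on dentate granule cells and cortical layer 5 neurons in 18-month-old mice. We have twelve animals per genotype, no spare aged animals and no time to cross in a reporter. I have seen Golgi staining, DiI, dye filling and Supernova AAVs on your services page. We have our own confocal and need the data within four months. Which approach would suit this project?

I would use dye filling in fixed slices. It works well in aged tissue, lets you choose cells in both regions of every mouse, and resolves spine heads on a confocal without risking irreplaceable animals in surgery.

1. Spend two or three weeks rehearsing on younger mice, and book the filling before perfusing your cohort.
2. Perfuse with 4% paraformaldehyde, postfix for about four hours and cut 200 to 250 µm vibratome slices. Stagger the animals, balancing genotypes, so slices are filled within days.
3. Fill five or six cells per region per mouse with Lucifer Yellow or Alexa Fluor 568, and mount with spacers.
4. Image two or three 30 µm segments per cell at matched distances from the soma, using a 1.4 NA objective, roughly 60 nm pixels and 0.15 µm steps. Choose segments clear of lipofuscin.
5. Deconvolve and analyse blind, treating the mouse as the experimental unit. Head sizes are relative measurements, since the smallest fall below optical resolution.

Allow six weeks for filling and start imaging as slides arrive.

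DiI is the best alternative if filling capacity is limited, although labelling is random and needs lighter fixation, so decide before perfusion. Golgi undercounts spines and measures heads poorly. Supernova is better when you need live imaging, but here adds surgery and titration you cannot spare animals for.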